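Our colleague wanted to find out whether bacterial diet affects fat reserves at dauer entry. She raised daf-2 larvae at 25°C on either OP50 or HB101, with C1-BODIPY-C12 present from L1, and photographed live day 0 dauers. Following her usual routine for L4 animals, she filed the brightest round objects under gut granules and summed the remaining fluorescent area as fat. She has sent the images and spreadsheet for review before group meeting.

The fat measurement needs to be redone, because it probably omits most of the labelled droplets. Her routine rests on the strong labelling of gut granules in late non-dauer larvae. In daf-2 animals that have just become dauers, however, the intense round structures are mainly lipid droplets. An effect of diet on fat could be sitting in her granule column.

She should return to the original images and segment them with the bright objects included. Before presenting that as droplet area, she should grow daf-2; glo-4 worms on each diet and image them on dauer day 0, leaving the dye and exposure unchanged. Because this mutant lacks gut granules, a preserved pattern would show that they add little. Should the bright objects drop out, her original label was probably correct, and the diets should be compared by fixed staining.

A matching Oil Red O pattern would add positive support. Even then, the mutant check is only qualitative, so her slides should say that most structures are droplets without attaching a percentage.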